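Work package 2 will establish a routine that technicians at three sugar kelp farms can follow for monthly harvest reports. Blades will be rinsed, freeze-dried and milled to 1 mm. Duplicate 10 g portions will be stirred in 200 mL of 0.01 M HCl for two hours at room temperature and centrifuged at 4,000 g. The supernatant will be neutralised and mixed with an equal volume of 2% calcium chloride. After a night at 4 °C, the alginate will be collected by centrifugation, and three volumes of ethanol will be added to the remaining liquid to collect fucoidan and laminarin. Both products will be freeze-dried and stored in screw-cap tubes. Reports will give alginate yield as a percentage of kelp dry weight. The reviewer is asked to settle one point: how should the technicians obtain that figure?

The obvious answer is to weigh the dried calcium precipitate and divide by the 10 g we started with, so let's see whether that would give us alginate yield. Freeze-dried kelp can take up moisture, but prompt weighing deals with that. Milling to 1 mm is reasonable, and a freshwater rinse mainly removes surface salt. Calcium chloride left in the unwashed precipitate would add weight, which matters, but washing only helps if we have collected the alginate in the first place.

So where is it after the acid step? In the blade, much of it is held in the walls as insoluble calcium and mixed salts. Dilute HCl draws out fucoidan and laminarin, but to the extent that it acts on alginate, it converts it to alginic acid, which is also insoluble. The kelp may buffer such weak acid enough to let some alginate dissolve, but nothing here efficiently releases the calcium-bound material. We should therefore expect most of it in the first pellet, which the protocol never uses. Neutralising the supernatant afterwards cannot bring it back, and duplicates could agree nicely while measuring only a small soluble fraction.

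We have also been trusting the labels on the two tubes. The protocol calls one product alginate and the other fucoidan and laminarin solely because of the reagent that brought each down. For that to hold, calcium must catch all the dissolved alginate and almost nothing else, and no step tests either condition.

Argument takes us no further than that doubt. There is experimental evidence, though not much of it, that both conditions can fail badly. The calcium pellet from a very mild extract can be mostly something other than alginate, while the ethanol fraction can contain substantial alginate. No fixed correction for moisture or calcium would recover the true figure.

We should have the technicians record the dry masses of both washed products and the residue, then send portions for hydrolysis and chromatography of mannuronic and guluronic acids, the two building blocks of alginate. A known alginate treated identically will give us the recovery correction. We multiply the corrected sum by 0.907 to allow for water added in hydrolysis, which gives the alginate fraction of each solid. Alginate in the two products, divided by starting dry mass and multiplied by 100, is the yield we report. We list the residue's alginate separately, so that the farms do not mistake a weak extraction for a poor crop.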